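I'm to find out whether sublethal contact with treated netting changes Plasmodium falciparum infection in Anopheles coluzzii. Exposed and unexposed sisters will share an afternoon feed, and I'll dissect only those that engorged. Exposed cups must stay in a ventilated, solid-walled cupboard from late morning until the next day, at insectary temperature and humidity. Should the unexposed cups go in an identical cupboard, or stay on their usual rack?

Insecticide could put females off feeding, but those that don't engorge won't enter my counts.

The exposure does come with a handling step attached. Whenever only one group gets such a step, the experiment measures treatment and handling together, however well the meals are matched.

My cupboard shuts out light. Against controls on the rack, I'd expect it to push the exposed group's infection upwards. I might conclude that netting makes mosquitoes more susceptible, or overlook a real reduction.

Darkness from a few hours before the meal until the next morning increases both the proportion of this species infected and their oocyst counts. It does so at the same feeding hour and with similar meals, and no one knows how. I'll therefore use the identical cupboard, closing and opening both at the same times, and put foil over all cups during feeding. As the sensitive interval is unknown, I'll also sort both groups under the same light for the same time.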